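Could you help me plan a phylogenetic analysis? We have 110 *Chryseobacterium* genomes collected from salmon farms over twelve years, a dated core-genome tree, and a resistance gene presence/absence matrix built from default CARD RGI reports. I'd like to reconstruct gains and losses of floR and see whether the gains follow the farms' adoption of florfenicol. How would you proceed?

Start by verifying the zeros in your matrix, because every inferred event depends on them. RGI's bitscore cutoff can reject a nearly identical, full-length floR, which then vanishes from default reports. A few substitutions could masquerade as gene loss, and an overlooked early variant could make acquisition look years too recent.

1. Reprocess every genome using `rgi main` with `--include_loose`.
2. Disregard the category and select homolog matches with at least 80% identity, 80–120% of reference length and nearly complete alignment. Treat these as untested starting points, checking for a gap in identities and reviewing near misses.
3. Search all 110 with ResFinder, keeping imperfect hits. Enter intact genes supported by both as present, and use direct alignment for conflicts.
4. Rebuild the matrix, documenting versions and thresholds. How often such misses occur is poorly known, so count the cells that changed.
5. Now reconstruct ancestral states and compare the date ranges of gains with treatment records. Check the flanking DNA for mobility genes and the gene for atypical GC content, which would support acquisition.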